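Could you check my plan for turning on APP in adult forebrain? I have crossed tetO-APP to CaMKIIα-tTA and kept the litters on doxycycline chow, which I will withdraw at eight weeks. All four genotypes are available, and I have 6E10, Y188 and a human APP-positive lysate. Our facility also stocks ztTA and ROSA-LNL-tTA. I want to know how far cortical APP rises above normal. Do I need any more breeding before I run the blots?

A tetO transgene needs active tTA in the same cell. When tTA must first be unlocked by CreER from a converter allele, the chain can fail outright. In particular, ztTA can leave tetO-APP silent with neuronal CreER drivers despite its strong promoter, which makes ROSA-LNL-tTA the better starting point for those crosses.

Your driver makes tTA directly from the CaMKIIα promoter. There is no stop cassette to excise and no converter to fail, so you need neither of the facility's lines. Go ahead with the usual measurement.

1. Assign about four mice each to nontransgenic, driver-only, responder-only and double-transgenic groups. Reserve another four double transgenics to remain on doxycycline, and balance sexes and litters across groups.
2. Move the other mice to ordinary chow and clean cages at eight weeks. Doxycycline clears gradually, and expression can recover slowly after long suppression, so allow several weeks. Add a later harvest if you need to establish the plateau.
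3. Collect the same cortical region from age-matched animals, prepare the lysates identically and load equal amounts of protein.
4. Probe with human-specific 6E10, including your positive lysate, to confirm that the transgenic protein is present.
5. Measure total APP with Y188 and use GAPDH as the loading control. Include a dilution series to check that both signals are in the linear range, and dilute any samples that exceed it.
6. Divide each mouse's APP/GAPDH ratio by the mean ratio of the nontransgenic mice on that blot. A value of 1 means no added protein.
7. Check the responder-only mice for tTA-independent expression, and check the double transgenics still on doxycycline for incomplete suppression.

Report each animal's fold expression, the group mean and spread, and the time since withdrawal. If the level suits your experiment, expand the cross you already have.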